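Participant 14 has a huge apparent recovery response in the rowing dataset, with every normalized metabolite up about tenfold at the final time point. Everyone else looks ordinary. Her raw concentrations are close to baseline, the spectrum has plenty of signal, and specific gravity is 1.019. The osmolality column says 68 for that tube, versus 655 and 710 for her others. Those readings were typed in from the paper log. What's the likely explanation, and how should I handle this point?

It's almost certainly a dropped digit in the osmolality. A specific gravity of 1.019 fits roughly 600 to 750 mOsm/kg, and dividing by 68 instead of about 680 would produce exactly this tenfold jump.

Check the paper log or instrument printout. If it shows the right value, correct the entry, record the change and renormalize. If it also says 68, remeasure a thawed, well-mixed aliquot. Don't just type in 680, since you don't know the missing digit.

With no urine left, treat that osmolality as missing, and check your conclusions using specific gravity normalization for all samples. A quick plot of osmolality against specific gravity will catch any other typos.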